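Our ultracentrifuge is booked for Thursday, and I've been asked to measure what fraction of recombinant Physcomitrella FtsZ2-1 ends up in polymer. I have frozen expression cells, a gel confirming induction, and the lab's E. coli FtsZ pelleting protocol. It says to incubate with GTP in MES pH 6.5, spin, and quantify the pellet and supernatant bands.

A rotor will bring down clumps as readily as filaments. This moss protein aggregates at acidic or neutral pH, so the inherited protocol could give me a handsome pellet with no assembly at all. Adding salt would precipitate it as well.

I'll therefore break the cells in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, and stay alkaline through tag removal, with 0.5 mM GDP for stability. I must reach for KOH at the pH meter, because sodium suppresses activity.

What matters most is replacing the MES incubation with 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. After a clearing spin, I'll hold paired 7.5 µM samples for ten minutes at 25 °C, giving only one 5 mM GTP, then centrifuge both.

For each tube I'll calculate pellet/(pellet + supernatant). The difference estimates the sedimentable polymer fraction in this buffer. Solubility here is only loosely characterized, so I want the control to stay mostly in the supernatant, and a grid showing filaments only with GTP.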